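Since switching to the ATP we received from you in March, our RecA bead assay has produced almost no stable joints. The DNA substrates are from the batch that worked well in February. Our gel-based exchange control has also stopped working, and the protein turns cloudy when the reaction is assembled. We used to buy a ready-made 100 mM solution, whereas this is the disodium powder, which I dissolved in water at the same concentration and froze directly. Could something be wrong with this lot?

The lot is probably fine, and the likeliest problem is that the solution wasn't neutralised. Ready-made ATP is pH adjusted, whereas the disodium salt at 100 mM in water comes out at around pH 3. That can overwhelm a lightly buffered reaction and precipitate RecA, which would explain both the cloudiness and the failure of both assays. To check, spot some stock on pH paper, then test a complete reaction mix without protein.

I'd make a fresh stock, since ATP keeps less well in acid. For 10 mL, dissolve about 0.55 g (the anhydrous weight, so correct for your lot's water content) in 7 mL of cold water. Bring it to pH 7.0 to 7.5 with 1 M NaOH, expecting to need roughly 1.5 to 2 mL and going slowly near the end, then make up to volume. A 1:2000 dilution should read about 0.77 at 259 nm in a 1 cm cuvette. Freeze it in small aliquots at -20 °C or below.

Before returning to the beads, run the gel control with the new stock, the March stock and some ready-made ATP if you can find any. Use a fresh RecA aliquot, and discard any that went cloudy. If the neutralised and ready-made stocks both work, you have your answer.

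If every reaction fails, remake the buffer, check that magnesium exceeds ATP by several millimolar, and try another batch of RecA. If only the ready-made ATP works, even with pH and concentration matched, then the powder is suspect. In that case, send us the lot number and gel image so we can look into a replacement, and use the ready-made solution meanwhile.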